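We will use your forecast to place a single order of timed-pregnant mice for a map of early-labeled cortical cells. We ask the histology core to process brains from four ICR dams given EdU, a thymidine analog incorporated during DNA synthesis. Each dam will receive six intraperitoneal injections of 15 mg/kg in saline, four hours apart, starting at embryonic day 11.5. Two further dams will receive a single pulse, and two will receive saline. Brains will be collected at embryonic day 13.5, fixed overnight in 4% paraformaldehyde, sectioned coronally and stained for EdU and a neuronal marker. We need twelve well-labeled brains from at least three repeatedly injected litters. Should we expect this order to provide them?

ICR litters usually contain ten to fourteen embryos, so four dams should carry around forty-eight, and three would still give you three times what you need. The tighter requirement is three separate litters. If each dam has a 90% chance of being pregnant and carrying through the injections, the chance that at least three of four do so is about 95%. At 80% each, it is still about 82%.

Labeling coverage looks sound. EdU crosses the placenta, and 15 mg/kg is readily detectable. Cortical progenitors at this age cycle in roughly ten hours and spend about four or more in S phase. Pulses four hours apart, spanning twenty hours, should therefore catch nearly every cycling cell at least once.

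Dilution could matter because about twenty-eight hours separate the last injection from collection. That allows two or three divisions, reducing the signal four- to eightfold in cells that keep cycling, which click detection can generally still pick up. Neurons born during the injections stop dividing and keep their label, so the early cells you want to map should be among the brightest.

Toxicity deserves the most thought, since incorporated EdU can stall later rounds of replication and kill dividing cells. Each dam receives 90 mg/kg in total, compared with the 50 mg/kg commonly given as a single pulse. Free EdU clears quickly, so your smaller doses will not build up in the blood, although the amount in DNA will accumulate. Some progenitor slowing or death is a risk, but you collect only two days after starting, which limits the time for that to become gross tissue loss. You could lose well over half the embryos and still have twelve, and your saline and single-pulse litters already provide a comparison for cortical damage.

Yes, I think this order is likely to provide twelve well-labeled brains from at least three repeatedly injected litters, and I would place it as planned.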